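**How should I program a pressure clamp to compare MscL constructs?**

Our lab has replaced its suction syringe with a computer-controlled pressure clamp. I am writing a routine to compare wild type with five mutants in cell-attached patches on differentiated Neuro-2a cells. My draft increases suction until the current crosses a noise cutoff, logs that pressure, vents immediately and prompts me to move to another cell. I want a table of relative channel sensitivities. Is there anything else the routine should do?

A cell-attached patch can give two kinds of MscL response, and its first is often the less informative one. Early cycles tend to evoke partial responses, made of small, ragged events. Repeated suction often replaces them with full responses, which are larger, cleaner and shut sharply on venting. The likely reason is that the cytoskeleton initially bears some of the load, whatever supplies the suction.

Your routine would stop at the first flicker. That could make a mutant needing roughly half as much suction look just like wild type. I would rewrite it this way:

1. Keep pipettes matched across constructs. For 6–10 MΩ tips, set the peak near 150 mmHg.
2. Remove the automatic stop at first current. Complete the ramp, vent and allow recovery.
3. **Loop on the same patch** to collect several full responses. Try about ten cycles in pilot runs, then lock the speed, pause and maximum count.
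4. Save every trace and flag any that do not recover to baseline for rejection.
5. Present the remaining waveforms for classification with construct and pressure hidden.
6. Log the sensor's pressure reading at the first evoked current or clear slope change.
7. Calculate separate partial and full means per patch. Build your sensitivity table from the full means, treating each cell as one replicate.
8. Export the partial means, the conversion cycle and the proportion of patches that never convert. Make sure the code cannot fill a missing full value with a partial one.

Support for this comes from limited work with manual suction in neurons, so verify it on your rig. Graph threshold by cycle and look for stable full responses. Run the same loop on reporter-only cells, where comparable currents should be absent, and on excised patches, where thresholds should resemble the full ones.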